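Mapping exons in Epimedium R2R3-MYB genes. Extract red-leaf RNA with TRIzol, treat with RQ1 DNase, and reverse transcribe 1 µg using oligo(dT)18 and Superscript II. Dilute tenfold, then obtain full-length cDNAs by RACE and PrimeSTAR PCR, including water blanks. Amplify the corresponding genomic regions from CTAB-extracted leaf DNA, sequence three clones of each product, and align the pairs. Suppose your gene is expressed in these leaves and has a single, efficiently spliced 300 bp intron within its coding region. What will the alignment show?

Your comparison assumes that the two templates differ only by splicing, so it is worth asking what else could make them alike or different. Genomic DNA surviving in the RNA could give an intron-containing "cDNA" that matches the genomic clone, and water blanks would not detect it. For that to mislead you, though, it would have to outcompete the real cDNA and supply all three clones. TRIzol removes most DNA, RQ1 digests most of the remainder, and your gene is expressed and efficiently spliced. The shorter spliced product is also favoured in PCR, and RACE products with a poly(A) tail provide separate evidence of transcript origin. Even one stray unspliced clone would stand out against the other two. A no-RT reaction is a cheap confirmation, but I would not expect a problem.

The templates could also represent different alleles or related MYB genes, since cDNA samples only expressed copies while genomic DNA contains them all. Primers at the transcript ends should largely avoid the conserved R2R3 region, and a paralogue would show itself through mismatches throughout the exons. Allelic differences or occasional polymerase errors would give a few scattered changes, nothing resembling a 300 bp block.

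You should see two essentially identical exon blocks, separated by 300 bp present in the genomic sequence and absent from the cDNA. That segment should normally begin with GT and end with AG, which will help you place the junction if repeated bases make the gap ambiguous. Removing it will restore the continuous reading frame, showing a gene with two exons and one intron.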